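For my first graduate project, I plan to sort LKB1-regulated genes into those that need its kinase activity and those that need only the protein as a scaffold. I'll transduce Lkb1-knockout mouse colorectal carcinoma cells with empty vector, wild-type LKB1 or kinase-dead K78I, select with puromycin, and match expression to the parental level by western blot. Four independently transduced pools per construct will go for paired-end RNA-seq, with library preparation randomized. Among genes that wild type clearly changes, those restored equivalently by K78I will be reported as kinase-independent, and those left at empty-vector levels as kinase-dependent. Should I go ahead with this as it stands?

Let's put the three arms side by side. All undergo transduction and puromycin selection, so those effects should largely cancel. Independent pools average over integration sites, randomized preparation handles library batches, and matching to parental expression limits overexpression artefacts. Wild type may slow growth and change genes secondarily, but if that requires catalysis, those genes are still kinase-dependent, just indirectly.

That leaves wild type against K78I, which we are treating as the same protein with no catalysis. The western tells us only that the amounts match. Replacing the ATP-positioning lysine greatly reduces activity, but doesn't guarantee zero in cells, where STRAD and MO25 bind and activate LKB1. Would a little activity matter? LKB1 sits above AMPK, the SIKs and related kinases, so a small input could sustain enough signalling to restore sensitive genes fully. They would look exactly like scaffold targets. Requiring equivalent rescue doesn't protect us if the response saturates, and four pools would just reproduce the error.

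The mutation could also remove more than catalysis. If it disturbs folding, partner binding or localization, a true scaffold target would stay at empty-vector levels and be called kinase-dependent. We don't know that either problem occurs in these cells, but nothing in the design would reveal them, and both lists rest on this one allele.

As it stands, we run a real risk of misclassifying genes, especially of reporting weak kinase signalling as scaffolding, so we should amend the plan before sequencing. We add a second, expression-matched mutant that disables catalysis differently, such as D194A, and classify genes only where the mutants agree. We also confirm that both leave AMPK Thr172 phosphorylation at empty-vector levels under energy stress, while wild type raises it, comparing against that background because CaMKK2 can phosphorylate the same site. If K78I shows rescue there, we cannot use it to define kinase independence.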